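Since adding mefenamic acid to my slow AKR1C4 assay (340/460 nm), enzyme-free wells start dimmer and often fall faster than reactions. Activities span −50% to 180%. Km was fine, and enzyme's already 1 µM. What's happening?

Most likely, mefenamic acid is absorbing your excitation light, and an unstable background is swamping the slow enzyme rate. It absorbs appreciably at 340 nm, which explains the dimmer start. Constant absorption won't make the signal fall, though, so something else is changing, perhaps through light-driven NADPH loss, precipitation or temperature drift. Subtracting that large, variable blank from a small rate would give your impossible percentages. A good Km doesn't rule this out, because those runs had larger slopes and no inhibitor.

With enzyme already at 1 µM, I'd switch to measuring product by LC-MS, GC-MS or radiometric HPLC or TLC. That avoids the optical interference and should let you use less enzyme, which matters because you currently can't measure an IC50 much below 0.5 µM. Start around 20 to 100 nM, incubate longer, check linearity and keep conversion below 10 to 15%. For MS, stop the reactions at a fixed time with cold acetonitrile, add an internal standard and calibrate against authentic product. Confirm that blanks contain no product, then fit activity relative to solvent-matched uninhibited controls.

To see whether the plate assay can be rescued, I'd do the following:

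1. Read the inhibitor series in buffer at 340 and 600 nm. Absorbance at 340 nm alone supports an inner filter effect, while a raised 600 nm reading suggests precipitation, in which case drop those doses.
2. Follow enzyme-free NADPH with and without inhibitor, reading some wells repeatedly and others only at the start and end. Greater loss with repeated reads implicates light, so use fewer flashes and time points.
3. If the drift is mostly early, equilibrate the sealed plate in the dark for 10 to 15 minutes before starting. Use fresh NADPH, match DMSO throughout and check the pH, since NADPH decays faster below neutrality.
4. Run replicate blanks at every dose. I'd want the uninhibited rate to be several times the blank, and inhibited slopes clearly above their own blanks. Only then convert slopes using NADPH standards at each dose, since calibration just rescales the signal and can't repair a negative net rate.

If you need to stay with plates and can change substrate, try S-tetralol oxidation with NADP+. A rising signal on a low background is much easier to measure, although it still needs the inner filter correction, and potency may differ from that with your current substrate.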